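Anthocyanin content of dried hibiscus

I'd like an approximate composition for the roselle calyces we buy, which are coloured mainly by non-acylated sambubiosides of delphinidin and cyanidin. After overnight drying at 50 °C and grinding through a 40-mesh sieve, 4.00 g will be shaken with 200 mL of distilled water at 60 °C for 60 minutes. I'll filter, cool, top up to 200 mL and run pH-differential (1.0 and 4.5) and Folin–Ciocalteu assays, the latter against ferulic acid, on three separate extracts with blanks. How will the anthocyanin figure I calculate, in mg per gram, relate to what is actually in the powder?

These pigments are very water-soluble, and an hour's shaking of fine powder in 50 mL of warm water per gram should extract most of them. Could the heat destroy much in unacidified water? That would need a higher pH or harsher heating. Roselle's own acids bring the extract to roughly pH 2.5–3, where anthocyanin half-lives at 60 °C run to many hours, so the loss should be small. Any loss during drying has already happened before you weigh the powder.

Non-acylated sambubiosides also suit the pH-differential method, being strongly coloured at pH 1.0 and nearly colourless at pH 4.5. Calculate with the molar mass of delphinidin 3-sambubioside, about 597 g/mol, and a matching absorptivity, since conventional cyanidin 3-glucoside equivalents use 449 g/mol and come out roughly a quarter lower. Multiply the undiluted extract's mg/L by 0.050 to get mg/g. The ferulic acid standard affects only the separate phenolics figure.

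Your result should be a good approximation of the powder's monomeric anthocyanin content, a little low because some pigment stays in the filtered residue.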